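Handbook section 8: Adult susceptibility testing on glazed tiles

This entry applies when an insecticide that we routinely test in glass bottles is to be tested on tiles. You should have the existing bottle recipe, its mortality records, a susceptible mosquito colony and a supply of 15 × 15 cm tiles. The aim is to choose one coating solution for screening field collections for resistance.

1. **Check whether the recipe requires MERO.** Pyrethroids, bendiocarb and pirimiphos-methyl in plain acetone transfer approximately by area, subject to a colony check. Neonicotinoids and flupyradifurone need MERO and can lose about 10- to 200-fold in potency on tiles. They require every step below, because copying their bottle doses produces false resistance.

2. **Express doses in mg/m².** Multiply mg/ml by ml applied and divide by area in m². With 1.125 ml on our tiles, this is 50 times the concentration. Common units let you compare formats.

3. **Choose the MERO level before the insecticide dose.** Try 2000 ppm in acetone, confirm survival on adjuvant-only tiles, and keep that diluent throughout. Going from 800 to 2000 ppm can strengthen clothianidin by tens of times on tiles but only a few times in bottles, so any later change invalidates the calibration.

4. **Expose susceptible adults to a fivefold series from 500 to about 0.006 mg/m².** Dry for one hour, expose for 30 minutes and score at 24 hours. The range must be broad because extra MERO only narrows the gap. The sizes quoted here have little replication, and your own curve takes precedence.

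5. **Fill in the transition and repeat with independent coatings.** These compounds are inconsistent, so each batch must level off near complete mortality.

6. **Double the fitted LC99.9, the dose killing 99.9%.** This gives a provisional discriminating dose with the conventional margin. Divide by 50 for mg/ml. Keep adjuvant, volume and timings unchanged, since the dose applies only under those conditions.

7. **Include the reference colony and standard bottles in field runs.** Test the colony in both formats, since bottles can also underperform. If it survives, investigate the assay. Topical dosing avoids the surface and helps separate delivery failure from resistance.

8. **Base formal reports on standard assays.** Tile discriminating doses have not been validated.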